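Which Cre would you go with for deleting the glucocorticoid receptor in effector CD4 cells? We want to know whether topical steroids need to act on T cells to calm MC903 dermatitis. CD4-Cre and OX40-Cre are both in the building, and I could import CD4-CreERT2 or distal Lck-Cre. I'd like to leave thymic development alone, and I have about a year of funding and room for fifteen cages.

I'd use OX40-Cre, but in marrow chimeras. It also recombines in epidermis and hair follicles, so intact mice risk losing the receptor in keratinocytes, a direct target of topical steroids, and you could wrongly credit T cells. Rely on intact mice only if sorted keratinocytes show your allele is spared.

In T cells it deletes mainly after activation and largely spares conventional thymocyte development. CD4-Cre deletes at the double-positive stage, and losing the receptor there can alter selection.

OX40-Cre also hits Tregs and some activated CD8 cells, and misses some effectors. Check receptor loss by intracellular staining in CD4 cells from treated skin, since steroids still working means little if deletion is poor or many host T cells survive. Rag-deficient hosts avoid the latter. Keep Cre heterozygous because it disrupts OX40, pass it through mothers, and check for germline deletion in B cells, since ear biopsies contain epidermis.

Assuming the floxed mice are on hand, two crosses should give you adult donors in five to six months. Transplant into irradiated, congenic Cre-negative hosts, wait eight to twelve weeks and confirm chimerism, making about nine months in all. Allow about six cages for breeding and nine for cohorts. Compare knockout and Cre-only marrow, each with steroid or vehicle, and test the genotype by treatment interaction.

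While they breed, pilot MC903 at 1 to 2 nmol per ear daily and find a submaximal steroid dose. Early swelling is largely driven by keratinocyte TSLP and innate cells, so run to about two weeks and measure T cell cytokines as well as thickness.

If you can't make chimeras, import now: CD4-CreERT2 for timed deletion in adults, or distal Lck-Cre if you want naive cells included. Both can delete incompletely, and importing would eat months. My fallback for poor deletion would be CD4-Cre, accepting the thymic caveat.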